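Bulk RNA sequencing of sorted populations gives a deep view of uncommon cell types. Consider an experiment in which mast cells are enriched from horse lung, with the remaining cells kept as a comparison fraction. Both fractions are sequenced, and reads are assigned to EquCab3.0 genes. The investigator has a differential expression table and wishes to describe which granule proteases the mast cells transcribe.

A count table inherits its names from the annotation, whatever instrument produced the reads. Selecting rows by known protease symbols therefore overlooks any protease that has been given an unrelated name. Product descriptions help only if they are themselves correct. Equine tryptase illustrates the danger, since in EquCab3.0 it appears to be listed as RET, the symbol of a receptor tyrosine kinase.

The remedy is to work from expression back to identity. First establish that the sorted fraction is enriched for MS4A2, FCER1A and HPGDS. Next, order all genes by fold change over the comparison fraction and pick out leading entries that make little biological sense. Translate each candidate's annotated coding region, beginning with RET, and align the product with human tryptases. A tryptase shows extensive homology, preserves the histidine, aspartate and serine of the active site, and is near 275 residues long. The kinase is near 1,100.

A row meeting these criteria belongs in the protease profile, with its original symbol noted. The inference is strong but indirect, and it should be checked again whenever the annotation provider or release changes.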